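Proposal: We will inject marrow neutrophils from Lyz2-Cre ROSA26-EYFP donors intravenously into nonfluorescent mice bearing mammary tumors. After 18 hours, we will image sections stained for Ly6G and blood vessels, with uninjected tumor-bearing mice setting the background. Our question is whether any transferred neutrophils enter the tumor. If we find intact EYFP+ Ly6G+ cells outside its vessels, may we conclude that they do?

Review: The design follows a population through a tag that some members will lack. That causes trouble when untagged cells are counted as absent, because the population's contribution then looks too small. Lyz2-Cre could well leave such a gap here. It can label only about a fifth of mammary tumor neutrophils, against 60–80% in healthy blood. The cause is unknown and findings vary among labs, so anyone estimating numbers would need to check their own labeled fraction.

You ask only whether any donor cells arrive, however, and the result you suppose is positive. The hosts have no EYFP gene, so intact cells expressing it came from the donors. Poor labeling could hide further arrivals, but it cannot undo the ones you see. Go ahead as written, and if those cells appear, conclude that transferred neutrophils can enter the tumor.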